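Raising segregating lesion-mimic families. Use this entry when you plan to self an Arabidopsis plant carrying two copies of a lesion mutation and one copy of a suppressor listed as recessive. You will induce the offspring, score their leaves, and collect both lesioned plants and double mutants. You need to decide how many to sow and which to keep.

1. Induce and genotype a small family beside matched single-mutant controls, which must form lesions. A normally recessive suppressor can act dominantly on this trait, as sid2-1 does in atips1-1.
2. Size the sowing from the heterozygotes. Expect one quarter lesioned if they stay clean, or three quarters if only suppressor homozygotes do. Guessing the larger fraction can overestimate yield threefold. For partial suppression, use the observed frequencies.
3. Genotype clean plants by PCR, because dominant suppression leaves two thirds of them heterozygous. Label only confirmed plants as double homozygotes.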